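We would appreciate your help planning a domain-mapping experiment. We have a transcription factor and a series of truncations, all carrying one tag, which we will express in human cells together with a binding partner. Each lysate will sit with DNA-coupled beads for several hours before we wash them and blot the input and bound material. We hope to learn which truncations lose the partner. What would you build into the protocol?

Protect the constructs while they bind. Truncated Oct4 appears to degrade in Expi293F lysate during such incubations, and MG-132 appears to stop it. Whether yours would degrade is unknown, but relying on cold and cocktail could make a vanished construct resemble a nonbinder despite a normal input. As a cheap precaution, add 20 µg/mL MG-132 with your usual cocktail to every lysate, including controls, before the beads, and match your buffers. Then divide bound partner by its input, subtract the partner-only ratio, and compare truncations at similar bait recovery below saturation.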